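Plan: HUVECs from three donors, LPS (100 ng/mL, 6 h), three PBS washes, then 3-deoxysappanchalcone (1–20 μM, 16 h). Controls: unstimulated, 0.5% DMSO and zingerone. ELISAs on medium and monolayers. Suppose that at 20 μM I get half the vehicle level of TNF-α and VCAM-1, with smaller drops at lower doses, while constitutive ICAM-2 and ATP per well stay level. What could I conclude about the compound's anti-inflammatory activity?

Let's start with what these readouts assume. An ELISA reports the amount per well, so it relies on each well holding a similar number of working cells. Chalcones can be toxic at micromolar doses, and injured endothelial cells detach, so we could be measuring a damaged monolayer. But to halve both signals that way, we would need to lose or disable roughly half the cells. ATP per well would then fall, and so would ICAM-2, which goes through the same monolayer washes as VCAM-1. Both stay level. Mild stress could escape these checks, but it is an unlikely explanation for a twofold effect.

Next, the LPS and TNF-α assay comes from work on monocytes and macrophages, and it relies on plentiful secretion. HUVECs release much less, and we have washed away the first six hours of output. Could we be comparing two numbers near the blank? That would matter if the vehicle signal sat at the quantification limit, which our standard curve and unstimulated wells will show. A graded fall with dose argues against noise, and VCAM-1, which endothelium induces strongly, gives us the same answer by a separate measurement.

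We also know that the response fades once LPS is removed. However, the DMSO wells fade over the same 16 hours, so that cannot create the difference. And because the compound arrives after the washes, it is unlikely to be simply neutralising LPS.

So we can conclude that 3-deoxysappanchalcone has dose-dependent anti-inflammatory activity in LPS-activated HUVECs, roughly halving TNF-α release and VCAM-1 at 20 μM without detectable loss of cells or viability. It works when added after activation has begun, and zingerone gives us a benchmark for the size of the effect. The molecular target and activity in an animal remain separate questions.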